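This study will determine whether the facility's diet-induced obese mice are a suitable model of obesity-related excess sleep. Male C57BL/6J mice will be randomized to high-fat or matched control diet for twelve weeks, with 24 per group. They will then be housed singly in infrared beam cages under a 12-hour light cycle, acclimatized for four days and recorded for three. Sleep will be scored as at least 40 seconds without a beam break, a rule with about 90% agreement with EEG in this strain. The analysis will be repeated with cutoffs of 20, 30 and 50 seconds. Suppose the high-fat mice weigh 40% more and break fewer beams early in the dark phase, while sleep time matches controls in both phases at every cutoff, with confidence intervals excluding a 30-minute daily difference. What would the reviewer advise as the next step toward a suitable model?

A 40% weight difference satisfies me that the diet produced obesity, so I see no immediate case for feeding longer. Randomization, 24 mice per group and intervals excluding half an hour a day make inadequate numbers an unlikely explanation. Four days of acclimatization should also have removed most of the response to a new cage. I believe that the groups spend about the same time without breaking beams.

Whether they sleep for the same time depends on what they do while still. The 90% agreement with EEG belongs to the strain, and I am given nothing showing that it holds in animals this heavy. Even at face value, 10% disagreement amounts to 144 minutes a day. Those errors may largely cancel in lean mice without cancelling in obese ones, and the confidence intervals contain no allowance for that.

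Could the error run in the direction needed to hide excess sleep? If obese mice simply sat awake more, the beams would exaggerate their sleep, which would not rescue the model. But if they sleep through periods that controls spend quietly awake, both get the same score. A larger body shifting during sleep might also trip beams more readily. An extra hour of real sleep could disappear in these ways. Changing the cutoff helps with short bouts, but no cutoff distinguishes a motionless waking mouse from a sleeping one. The reduced activity early in the dark phase fits either sleepiness or less vigorous waking movement, so it cannot decide the matter.

Changing diet or strain now would cost months and might discard a suitable model, only for its replacement to be judged by the same instrument. I would advise recording EEG and EMG in mice drawn randomly from both existing groups, with full surgical recovery and enough animals to resolve the excess that matters. I cannot say that extra sleep will appear, but I am confident this test comes first. If it also excludes a meaningful excess, I would move to another model.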